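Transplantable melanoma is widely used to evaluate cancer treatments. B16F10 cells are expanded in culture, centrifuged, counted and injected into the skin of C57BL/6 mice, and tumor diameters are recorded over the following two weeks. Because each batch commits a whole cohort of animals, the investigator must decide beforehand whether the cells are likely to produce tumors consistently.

A batch fit for injection forms a gray-to-white pellet. Although black seems natural for a melanoma, it signals overgrown, dendritic cells that tend to give smaller tumors or none. Such cells still exclude trypan blue, so viability alone cannot qualify them. Maintain cultures below 80% confluence from the thaw onward, examine every pellet, and replace any blackened culture from frozen stock. Support for this color rule is narrow. Where the medium or subline differs, establish how sparse cultures look and how color relates to tumor size before applying it.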